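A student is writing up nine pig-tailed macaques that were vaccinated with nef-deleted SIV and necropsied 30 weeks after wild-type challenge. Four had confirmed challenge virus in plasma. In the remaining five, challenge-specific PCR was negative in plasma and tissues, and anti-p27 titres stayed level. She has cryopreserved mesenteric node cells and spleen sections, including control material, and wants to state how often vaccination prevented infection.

**1. Most people would first answer "five out of nine". Why might that be too high?**

Challenge virus may have infected cells and then been suppressed or eliminated, leaving neither detectable genomes nor an antibody rise.

**2. How can her stored samples reveal this?**

She can use Nef as a marker, provided the vaccine's deletion is unrepaired. She should expose node cells to Nef peptides that only the challenge virus encodes, stain for intracellular cytokines, and subtract the medium-only percentage. She should also stain spleen for wild-type Nef, scoring blind against uninfected, vaccine-only and challenge-only sections. T cells need testing even when spleen is negative, as memory can persist without antigen. Because the supporting evidence is sparse, she should check for false positives in vaccinated, unchallenged animals.

**3. How should she report an animal whose only finding is a reproducible Nef response?**

It belongs under probable controlled or cleared infection, distinct from both the viraemic four and any wholly negative animals. The response does not demonstrate current replication. Wholly negative animals show no evidence of infection, which leaves sterilising immunity unproven.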